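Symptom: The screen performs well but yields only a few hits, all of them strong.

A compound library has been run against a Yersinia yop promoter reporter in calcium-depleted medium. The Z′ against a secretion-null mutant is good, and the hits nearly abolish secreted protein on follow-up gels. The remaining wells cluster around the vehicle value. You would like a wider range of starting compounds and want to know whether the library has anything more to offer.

Declaring the library exhausted would count as inactive any partial inhibitors that the reporter cannot see. Transcription falls through feedback from blocked secretion, apparently only once roughly 70% of secretion is lost. Wells with a third to a half less secretion may read just like vehicle.

A softer cutoff will then mostly add noise. Switching to qPCR leaves you dependent on the same feedback, and rescue of low-calcium growth arrest is an indirect, unproven backup.

Check: Compare each readout with secretion gels across dilutions of known inhibitors, one of them partial. Evidence for the threshold is thin, and the fraction of hits missed is unknown. Keep the reporter if it follows partial inhibition in your hands.

Remedy: If it does not, assay secretion for the entire library, including every reporter-negative compound.

1. Grow a YopM–β-lactamase strain in low calcium at 26 °C. Place 25 µl portions in 384-well plates with about 50 µM compound, and hold at 37 °C for two hours.
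2. Spin the plates. Combine 10 µl of supernatant with 10 µl of nitrocefin (500 µg/ml), wait 30 minutes, and record absorbance, A, at 490 nm.
3. Compute 1 − (A_compound − A_null)/(A_vehicle − A_null), allowing for cell density. Base the cutoff on replicate scatter, with about 30% inhibition as the detection goal. An unchanged reporter does not disqualify a repeatable hit.
4. Remove toxic compounds and β-lactamase inhibitors. Verify the rest on gels, examining both native effectors and translocators.
5. Where expression drops, repeat at 37 °C in high calcium, using an lcrF deletion to establish the floor. Loss of the effect points to feedback. If the effect persists, suspect altered expression and examine unrelated genes and virulence plasmid copy number.
6. Assay delivery into host cells and inspect them for damage. Both broth assays miss compounds that block delivery alone, which require a primary screen in cells.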